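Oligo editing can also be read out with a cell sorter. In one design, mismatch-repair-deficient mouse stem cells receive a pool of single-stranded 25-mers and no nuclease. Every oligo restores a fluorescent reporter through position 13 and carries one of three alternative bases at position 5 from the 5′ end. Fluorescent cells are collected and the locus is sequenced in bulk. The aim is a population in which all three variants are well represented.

Sorting, like drug selection, guarantees only the central edit. Apparent endonuclease cleavage of the annealed 5′ arm will leave most bright cells with the original base at position 5. Synthesize every pool member with three consecutive phosphorothioate linkages running from position 5 to position 8. Their location matters because any cut between variant and reporter edit discards the variant. Expect a block shifted inward to rescue only partly, and a terminal block not at all. Retention may differ between loci, so first compare variant read fractions from small protected and unprotected transfections.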